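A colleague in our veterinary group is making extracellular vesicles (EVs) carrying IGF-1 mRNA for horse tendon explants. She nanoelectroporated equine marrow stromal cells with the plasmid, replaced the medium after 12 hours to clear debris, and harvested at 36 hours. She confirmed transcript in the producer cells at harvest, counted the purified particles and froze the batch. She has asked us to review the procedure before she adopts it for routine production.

Her checks show expression and secretion, but neither establishes that these vesicles contain much mRNA. The main concern is the discarded first 12 hours. Following nanoelectroporation, vesicle cargo can peak as soon as the cellular transcript does, around 8 hours, and already be falling when particle output tops out near 12. She may have poured off the richest material and kept mostly poorly loaded vesicles.

That pattern comes from limited work in human cells, so she should measure it in horse cells. She should save and replenish the medium every 4 hours from the pulse through 32 hours, with untreated and buffer-pulsed controls. For each size-exclusion isolate, she needs total particles, N, and transcript copies, M, using DNase, synthetic RNA standards and controls without reverse transcriptase.

Running totals then give yield, ΣM, and pooled loading, ΣM/ΣN. Her routine harvest should start immediately and close when extra time adds particles with little message, provisionally at 16 hours. Before treating explants, she should confirm intact transcript and IGF-1 production in recipient cells.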